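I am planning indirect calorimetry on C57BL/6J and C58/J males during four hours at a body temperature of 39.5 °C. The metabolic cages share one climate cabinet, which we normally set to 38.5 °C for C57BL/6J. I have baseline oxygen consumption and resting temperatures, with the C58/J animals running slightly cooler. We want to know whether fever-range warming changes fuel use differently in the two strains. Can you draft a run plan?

Give each strain its own cabinet runs. C58/J needs air at only about 33.5 °C to sit at 39.5 °C, and your usual 38.5 °C drives it beyond 40 °C. Under heating, its body settles roughly 6 °C above the air, against 1 °C for C57BL/6J. The cooler baseline offers no safety margin.

1. Agree on increments and stopping rules with your veterinarian. Any transponders still needed should go in at least three days beforehand.
2. Begin with two or three C58/J mice at 33.5 °C and about 30% humidity. This low start matters most, since trimming just a degree from your usual value leaves the air about 4 °C too warm. Check the air inside the cages, which may differ from the cabinet display.
3. Log body temperature at five-minute intervals until it steadies, and at intervals of no more than twenty minutes thereafter.
4. If it flattens out short of target, go up by 0.5–1 °C and wait again. Go down when the hottest animal approaches 40 °C. At 40.5 °C, or any sign of distress, remove and cool that mouse.
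5. Give 0.5 ml of saline at zero, two and four hours, to unheated controls as well. Mark these cage openings in the gas record.
6. Finish with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature to guard against rebound hypothermia.
7. Adopt a setting once each individual trace stays within 39.5 ± 0.5 °C for the whole hold. Verify C57BL/6J in these cages too.

Compare fuel use at matched body temperature, and state both air temperatures, since ambient temperature itself affects metabolism. The starting values rest on subcutaneous readings in ten-week-old males from a single laboratory, so let your own traces decide the final numbers.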